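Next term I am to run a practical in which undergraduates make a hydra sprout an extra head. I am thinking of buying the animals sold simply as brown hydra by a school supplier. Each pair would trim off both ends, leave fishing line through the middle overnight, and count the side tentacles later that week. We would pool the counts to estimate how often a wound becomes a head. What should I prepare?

I need a rehearsal, because that label tells me no strain. Within Hydra vulgaris, Basel and 105 grow ectopic oral structures this way, while AEP does not, despite also inducing Wnt genes.

I will trim about 30 purchased polyps and 30 Basel, immediately impale them crosswise on 0.3 mm line for 12 hours, and include impaled intact controls. Ectopic tentacles on day four will decide my order. Should both stocks fail, I will troubleshoot handling and culture. Should the supplier's respond, I will buy more. Should only Basel respond, the class gets Basel.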